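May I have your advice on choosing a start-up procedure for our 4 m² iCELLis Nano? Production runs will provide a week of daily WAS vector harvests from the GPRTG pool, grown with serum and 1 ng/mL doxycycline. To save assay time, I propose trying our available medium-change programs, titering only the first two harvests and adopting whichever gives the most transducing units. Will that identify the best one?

A ranking based on two harvests would probably pick a full volume exchange, which may well lose over your week. The exchange washes the bed and appears to favor early output. Perfusion alone can trail by about a third after three harvests yet finish roughly a quarter ahead after seven, although support for those margins is still slim.

Start production without draining. Feed doxycycline-free medium at about 0.16 mL/cm² per day, or 6.4 L daily for your bed. To check this against an exchange, keep the perfusion rates equal and compare titer × volume summed over all seven harvests.

Why would a wash lower the total? Nobody knows yet. It might dislodge cells, although there is a hint that output can fall steeply with little shedding, and that hint is itself clouded by a possible effect of faster perfusion. Alternatively, sudden drug withdrawal might set off a burst that exhausts the producers. Omitting the wash covers either possibility.

Drop the two-harvest screen and induce your week-long runs by perfusion alone.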